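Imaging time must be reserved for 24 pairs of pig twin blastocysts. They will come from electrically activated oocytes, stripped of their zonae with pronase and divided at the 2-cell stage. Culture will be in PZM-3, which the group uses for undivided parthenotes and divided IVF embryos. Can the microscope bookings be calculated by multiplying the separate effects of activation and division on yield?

Multiplying assumes that each procedure costs the same whether or not the other has occurred. Separate measurements cannot test that assumption, and two tolerable procedures sometimes make an intolerable pair. Should that hold for activation and division in PZM-3, the estimate will be too high and booked sessions will stand empty.

Mouse parthenotes illustrate the danger. Their separated blastomeres can largely fail in KSOM(aa) that supports intact parthenotes and split fertilized embryos, while commercial single-step human IVF media give usable pairs. Since this is unexplained, it is only grounds for suspicion in pigs.

Before booking, compare PZM-3 with a candidate such as SAGE 1-Step, using about 25 divided parthenotes each from common activation batches. Count pairs producing two blastocysts, and schedule from the lower confidence bound in the chosen medium, allowing for losses before and during imaging.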